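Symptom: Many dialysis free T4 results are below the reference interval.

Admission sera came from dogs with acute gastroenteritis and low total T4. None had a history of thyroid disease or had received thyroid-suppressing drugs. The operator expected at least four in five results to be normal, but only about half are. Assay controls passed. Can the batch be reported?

Compare the batch with your laboratory's earlier results for sick euthyroid dogs with low total T4 before rejecting it. Use records with the same kit, reference interval and illness severity.

The four-in-five expectation comes from sick dogs in general, including those with normal total T4, who rarely have low free T4. In your subgroup, the normal share can plausibly lie between about two-fifths and almost all. Evidence is sparse and differs between laboratories without an established cause, so your own records are the best check. Half normal does not by itself indicate a failed run.

Next, check for changes in kit, testing site or sample handling, since measurement conditions can move the proportion substantially. Flag borderline values by multiplying the lower reference limit by the coefficient of variation there. With a limit of 10 pmol/L and a coefficient of 10%, shortfalls under 1 pmol/L are borderline.

If nothing is amiss, report the batch with a note that these values do not establish hypothyroidism. Request fresh samples after recovery, two to four weeks after discharge.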